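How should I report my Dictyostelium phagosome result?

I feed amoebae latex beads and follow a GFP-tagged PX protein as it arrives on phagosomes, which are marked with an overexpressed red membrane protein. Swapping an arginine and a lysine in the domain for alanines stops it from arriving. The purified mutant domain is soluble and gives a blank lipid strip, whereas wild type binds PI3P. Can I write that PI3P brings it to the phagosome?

That sentence could turn a minor lipid contribution into an absolute requirement. Your blank strip shows that lipid binding is impaired, but a protein contact may have disappeared too.

TKS5 R42A/R93A behaves just like your mutant. Its lipid defect comes chiefly from R42A, which alone still associates with MT1-MMP and mostly reaches endosomes. Its localisation defect comes chiefly from R93A, which still binds lipids but loses MT1-MMP association.

So make your two single mutants. Run strips and co-immunoprecipitations on each, both full length and domain only, and count your red marker among the candidate partners. Look for variants that lose one activity apiece, although your domain may not allow this. Then measure fluorescence around segmented phagosomes of similar age, with expression matched in both channels.

Cross-check by acutely inhibiting VPS34, using a PI3P probe to confirm that the drug works in amoebae. If you find a partner, replace it with a version lacking its cytosolic tail. Until the results converge, say that arrival needs an intact PX domain and that the role of PI3P is undetermined.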